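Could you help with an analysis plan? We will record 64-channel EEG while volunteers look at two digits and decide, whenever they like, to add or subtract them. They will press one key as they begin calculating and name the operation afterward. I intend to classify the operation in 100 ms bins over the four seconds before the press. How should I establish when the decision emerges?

Your earliest significant bin cannot establish that. Even a slowly changing random walk that forecasts nothing becomes decodable well ahead of an action once trials are aligned to it. How much of an EEG rise comes about this way is unsettled.

Cut the continuous recording at regular times, regardless of presses. Using only samples preceding each cut, decode the next operation in held-out blocks, never selecting or grouping windows by time to press. Claim prediction if this beats a no-signal baseline. If only your original analysis succeeds, report classification and give no decision time.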